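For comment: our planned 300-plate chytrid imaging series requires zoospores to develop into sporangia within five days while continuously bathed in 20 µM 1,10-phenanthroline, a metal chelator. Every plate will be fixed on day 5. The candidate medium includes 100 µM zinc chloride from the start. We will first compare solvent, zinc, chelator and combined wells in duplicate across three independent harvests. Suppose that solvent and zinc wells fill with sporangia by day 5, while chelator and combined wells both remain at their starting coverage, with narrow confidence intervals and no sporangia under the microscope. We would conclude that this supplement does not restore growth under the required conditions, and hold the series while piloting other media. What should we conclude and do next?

Adding a metal back is a sensible rescue when a chelator acts by withholding that metal and the resulting complex is harmless, so let's see how much of that holds here. Zinc is in fivefold excess and should occupy much of the phenanthroline. But from general coordination chemistry, phenanthroline also binds iron and copper strongly, and its metal complexes can have toxicity of their own. The combined wells might therefore fail because another metal is missing, or because the mixture does harm that zinc alone doesn't.

Would either possibility undermine your conclusion? They would if you were claiming that the arrest has nothing to do with zinc. You're only claiming that this supplement doesn't restore growth in this medium, and that holds under either explanation.

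What about timing? The chelator could damage zoospores early, before a rescue has a chance, but your zinc is there from the start. The cells could also be merely delayed, or able to recover after washout. Yet the series demands continuous exposure and fixation on day 5, so sporangia on day 8 or in fresh medium would be no use to you.

Then I'd wonder about the readout. Coverage works as a growth measure when development adds visible area, and it could miss a few small sporangia. You've looked under the microscope, though, and found none. Poor spores or an unsuitable base medium won't explain it, because the solvent wells fill, and the zinc wells show that the supplement is tolerated alone. Duplicates would be thin for a subtle effect, but this is full growth against none across three independent harvests, with narrow intervals.

So none of these objections survives, because the pilot tests the very conditions the series needs. Given those results, I'd be very confident that 100 µM zinc chloride does not restore development by day 5 in continuous 20 µM phenanthroline, with the reason left open. Hold the 300 plates and pilot other media, as you proposed.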